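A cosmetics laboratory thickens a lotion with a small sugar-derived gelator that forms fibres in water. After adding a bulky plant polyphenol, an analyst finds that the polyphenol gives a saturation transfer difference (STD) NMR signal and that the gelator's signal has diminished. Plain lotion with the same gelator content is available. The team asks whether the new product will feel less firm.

Most people would first compare the gelator signals and conclude that the polyphenol displaces it.

Question 1. Why is that conclusion unsafe?

Answer. It presumes a fixed stock of sites. Fibres can take in additional molecules, including bulky ones that keep exchanging. Gelator STD may diminish through slower release or through dissolution, so it cannot distinguish firmer, unchanged and softer products.

Question 2. What should the analyst measure?

Answer. She should quantify dissolved gelator in both equilibrated lotions, using fully relaxed proton NMR and a coaxial standard. The solid share equals 1 − dissolved/total. She should also seek rigid polyphenol by carbon-13 cross-polarisation magic angle spinning (CP/MAS), keeping samples wet to avoid precipitation.

Question 3. How would those results guide her prediction?

Answer. Broad polyphenol CP/MAS peaks with STD support co-assembly, which may firm the lotion if more gelator is solid. Faint STD alone suggests surface contact and perhaps no change. Increased dissolved gelator suggests softening. Support across different gelators is thin, so she should confirm by rheology, allowing roughly 10% for noise.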